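A crystallographer would naturally assume that sharply diffracting crystals give trustworthy drug-fragment hits. Yet hits are detected as deviations from an average crystal, and without its cofactor an enzyme may have loops that lie differently each time. Even crystals soaked in solvent alone can then appear to have bound something.

The general difficulty is that a detector of differences responds to everything its baseline leaves out. Running material whose true answer is known exposes the excess.

Exercise.

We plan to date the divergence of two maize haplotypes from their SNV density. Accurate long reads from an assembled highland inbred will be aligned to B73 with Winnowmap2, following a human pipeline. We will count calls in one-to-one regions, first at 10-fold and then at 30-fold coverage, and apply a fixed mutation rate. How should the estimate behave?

Solution. The calculation turns every detected difference into elapsed time. B73 is the baseline, and it leaves out much highland sequence. Reads from that sequence align confidently to related repeats, including those in the counted regions. Like the shifting loops, they register as events. The date will be too old, and deeper sequencing may push it further back.

Such reads can cost more accuracy than polyploidy does. Nor does success in humans justify the aligner: Winnowmap2 ties minimap2 there, but expect lower small-variant F1 in divergent plants, although few samples support that ranking. Start with minimap2 and score both against assembly-derived variants. For a control with known answers, simulate reads from the highland assembly at both depths. Run them unfiltered, then keep only those with most of their bases originating in one-to-one regions. If misplacement inflates the date, the surplus SNVs should largely disappear.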